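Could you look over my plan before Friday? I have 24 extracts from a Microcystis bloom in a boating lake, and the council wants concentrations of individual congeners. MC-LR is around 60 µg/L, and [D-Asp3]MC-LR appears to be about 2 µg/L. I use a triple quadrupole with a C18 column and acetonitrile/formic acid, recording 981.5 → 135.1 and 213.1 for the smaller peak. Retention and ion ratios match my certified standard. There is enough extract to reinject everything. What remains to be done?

Sending that 2 µg/L now could credit [D-Asp3]MC-LR with signal from other compounds. MC-LR can come with dmAdda isomers, which lack an Adda backbone methyl, coelute with your analyte and give both your fragments. Your checks would pass regardless. Their usual abundance is uncertain, so test your own extracts.

Reinject samples and standards, quantifying on 981.5 → 539.3 and qualifying on 375.2. These ions locate the missing methyl, and only your analyte gives both among the isomers at issue. Add 599.4 for confirmation. From the same precursor, record 553.3, 361.2 and 585.3, since coincident peaks under the analyte indicate dmAdda variants.

Make sure you resolve [Dha7]MC-LR, which also gives 539.3 and elutes approximately with MC-LR. Validate the transitions and set new quantitation limits, lengthening dwell times if these weaker ions require it.

Finally, calculate each lake concentration separately from 539.3, 375.2 and 135.1. The first two should agree, while a higher third suggests hidden isomers. Send the council the 539.3 values, and label anything measurable only on 135.1 as summed isomers.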